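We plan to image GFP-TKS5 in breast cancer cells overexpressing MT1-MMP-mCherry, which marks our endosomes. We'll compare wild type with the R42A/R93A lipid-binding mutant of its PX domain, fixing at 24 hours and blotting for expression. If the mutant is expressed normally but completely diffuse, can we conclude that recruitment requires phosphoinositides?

Your inference depends on a mutant having only the defect in its name. Functions often share structural parts, so one alteration can disable several, and the intended target gets all the credit. Malaria parasites made male-sterile by deleting map2, for instance, also seem to fare badly after fertilisation, possibly because later development needs the same gene.

Your mutant also loses association with MT1-MMP, and your marker is itself a recruiter. A diffuse signal would make a modest lipid contribution look essential.

Split the mutations. R42A loses detectable lipid binding but largely keeps MT1-MMP association and recruitment, whereas R93A largely keeps lipid binding and loses the other two. Test both on lipid strips and by co-immunoprecipitation, then measure endosomal intensity at matched expression. Until then, report only that recruitment requires an intact PX domain.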